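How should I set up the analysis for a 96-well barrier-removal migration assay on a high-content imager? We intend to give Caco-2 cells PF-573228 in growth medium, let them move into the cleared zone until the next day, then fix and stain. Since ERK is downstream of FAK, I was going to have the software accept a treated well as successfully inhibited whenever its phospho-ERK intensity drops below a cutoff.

Build that acceptance rule on FAK-pY397. A phospho-ERK cutoff could reject wells in which the drug is working. In subconfluent Caco-2 cells in serum, 10 µM PF-573228 raises phospho-ERK by one hour, and the signal is still high a day later, when pY397 is down. Reading the signal with a microscope won't protect you from that.

Labs get different directions in different systems, so find out what happens in your barrier wells:

1. Prepare plates for fixation at about one hour and at the endpoint, using your assay's density, serum and dose. Put vehicle wells on both.
2. Stain for pY397, total FAK, phospho-ERK and total ERK, in parallel wells if necessary. Use blots if the antibodies aren't validated for imaging.
3. Divide each phospho signal by its total, then compare with vehicle on the same plate.

If pY397 doesn't drop, confirm inhibition before interpreting ERK. If it does, keep that treatment in the analysis and have the software report ERK as a separate outcome that can go either way.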